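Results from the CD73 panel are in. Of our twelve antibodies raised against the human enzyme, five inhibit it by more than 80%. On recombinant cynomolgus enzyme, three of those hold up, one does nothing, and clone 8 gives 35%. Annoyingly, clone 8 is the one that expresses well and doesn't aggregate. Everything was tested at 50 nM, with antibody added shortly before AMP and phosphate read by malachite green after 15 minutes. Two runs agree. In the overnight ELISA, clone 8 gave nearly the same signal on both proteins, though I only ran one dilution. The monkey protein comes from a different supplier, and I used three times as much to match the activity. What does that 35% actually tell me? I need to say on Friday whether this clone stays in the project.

The 35% suggests clone 8 recognizes cynomolgus CD73, but it doesn't tell you its potency. I'd keep it in, pending one experiment before Friday.

My first suspicion is weaker or slower binding to the monkey enzyme, which a short preincubation exposes and a saturating overnight ELISA hides. This can happen even with a nearly identical epitope. Next is antibody depletion, since you added three times the protein and inactive enzyme may still bind. Calculate its molarity: around 1 nM rules this out, whereas tens of nanomolar makes it plausible. Clone 8 could also bind well but inhibit only partially.

Titrate it from about 0.05 to 1,000 nM on both enzymes, comparing your usual preincubation with two hours before adding AMP. Preincubate at assay temperature, since slow binding may stay incomplete on ice, and normalize to equally warmed enzyme without antibody. Include one cross-reactive clone, keep AMP conversion below about 20%, and add a monkey series with a third of the enzyme, run three times longer.

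Recovery with time means slow binding, and recovery with less enzyme means depletion. A right-shifted curve reaching full inhibition means lower affinity, while a low plateau means partial inhibition. If available, cells expressing cynomolgus CD73 would take the supplier out of the question.

Keep clone 8 if it reaches comparable inhibition within roughly three- to tenfold of its human potency, and state the preincubation it needed. Otherwise, advance the best cross-reactive clone and hold 8 as backup. Without new data, report cross-reactivity as unresolved.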